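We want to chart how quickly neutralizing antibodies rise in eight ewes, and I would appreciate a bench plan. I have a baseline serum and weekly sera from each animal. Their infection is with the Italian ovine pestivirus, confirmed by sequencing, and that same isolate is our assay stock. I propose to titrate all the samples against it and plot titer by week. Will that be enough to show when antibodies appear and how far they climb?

Yes, that one strain is enough. A narrow panel causes trouble when antibodies are used to identify an unknown pestivirus. Sera from sheep infected with your virus generally neutralize genotype 1 classical swine fever virus less well than border disease virus, so they tend to be mistyped unless genotype 2, which they neutralize strongly, is included. In your ewes, sequencing has already identified the virus, and it is the very one in your assay. You can follow the ordinary procedure.

1. Arrange the sera by ewe and date, and prepare them all in the same way under your usual protocol. Where possible, test a ewe's whole series in one run, so that differences between runs do not look like changes in antibody.

2. Make serial dilutions in replicate wells. Carry the later samples far enough to reach an endpoint, since a series that stops too soon will create a false plateau.

3. Add your standard dose of the isolate, using one stock throughout. Keep the cells and incubation times constant, and back-titrate the virus to confirm the dose.

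4. Include uninfected cells, virus without serum, a negative serum and a positive serum in every run. Using the same positive serum each time lets you see whether runs are comparable.

5. Score the wells with your normal readout and calculate all endpoints by the same method. Repeat any run whose controls fail, and dilute further any serum that still neutralizes at the last dilution.

6. Plot each ewe's titers on a logarithmic axis against week, marking negative samples as below the starting dilution. Antibodies became detectable between her last negative sample and her first positive one.

Report that interval and the subsequent rise for each animal, stating which isolate the titers refer to. Go ahead with the single-strain assay you proposed.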